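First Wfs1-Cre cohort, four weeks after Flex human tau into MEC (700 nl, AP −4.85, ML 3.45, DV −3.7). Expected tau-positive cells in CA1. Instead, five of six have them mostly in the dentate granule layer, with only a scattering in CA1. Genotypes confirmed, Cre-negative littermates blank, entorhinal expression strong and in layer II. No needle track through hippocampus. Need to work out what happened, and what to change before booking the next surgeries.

My best bet is depth. At your AP and ML, DV −3.7 sends tau mainly to dentate even in Wfs1-Cre mice. For CA1, use −3.3. Ventral Wfs1 cells may include reelin-positive stellate cells that project to dentate, though that explanation is unproven. Less likely causes:

1. A high viral load exposed weak Cre activity in stellate cells, which blank Cre-negative mice wouldn't reveal. Many tau-positive, Wfs1-negative reelin cells between the islands would support this, and the fix is less virus.
2. Virus reached the dentate and met Cre there, though granule cells normally lack Wfs1. Run in situ hybridization for the transgene. Protein alone supports transfer. Message in granule cells indicates direct expression, so reduce the volume and check placement.
3. Your colony expresses Cre more broadly than expected. If low-dose Flex-GFP at −3.3 still labels many stellate cells, confirm the line's identity and get fresh breeders.

First stain existing MEC sections for human tau, Wfs1 and reelin, and map each injection's center and ventral extent blind, including the sixth mouse for comparison. Look also for tau-positive axons in the dentate middle molecular layer, where MEC stellate cells terminate.

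Before booking a full cohort, pilot Flex-GFP at −3.3 and −3.7 in three mice each, since depth needs calibrating in your hands. Inject at 50 to 100 nl/min and wait ten minutes. Take forward the depth that labels axons in CA1 stratum lacunosum and spares dentate, then confirm CA1 cells four weeks after 700 nl of tau virus (about 3 × 10^11 GC/ml). If dentate labeling persists, try 150 and 300 nl, plus 300 nl at a fivefold dilution.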